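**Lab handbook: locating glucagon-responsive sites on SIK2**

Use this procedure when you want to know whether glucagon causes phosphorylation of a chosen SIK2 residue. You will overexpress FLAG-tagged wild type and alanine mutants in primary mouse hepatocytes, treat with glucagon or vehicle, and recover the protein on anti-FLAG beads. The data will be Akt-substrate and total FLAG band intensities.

1. Keep a candidate even if its single mutant retains the band. The antibody detects several SIK2 sites, so induction survives single substitutions.
2. Compare treated and untreated SIK2 by mass spectrometry to find the other responsive sites.
3. Confirm them on endogenous SIK2 with validated site-specific antibodies, because overexpression can change which sites respond.
4. Mutate three or four responsive sites together, since that removes the induced band.
5. Blot combinations beside wild type and singles, normalizing to FLAG. Select a set whose glucagon-minus-vehicle signal falls to background.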